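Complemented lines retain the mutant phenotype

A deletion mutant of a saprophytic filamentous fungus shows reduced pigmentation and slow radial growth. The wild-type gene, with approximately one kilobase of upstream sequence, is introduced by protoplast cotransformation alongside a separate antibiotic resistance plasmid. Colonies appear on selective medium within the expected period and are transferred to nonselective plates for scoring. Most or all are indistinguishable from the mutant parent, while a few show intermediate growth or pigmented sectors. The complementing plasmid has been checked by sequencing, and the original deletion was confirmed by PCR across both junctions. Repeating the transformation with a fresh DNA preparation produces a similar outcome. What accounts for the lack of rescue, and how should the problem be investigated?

Most likely, the colonies either never received the complementing gene or carry it in only some nuclei. Selection demands only the resistance plasmid, and cotransformation frequencies vary widely. Protoplasts are also often multinucleate, so primary transformants can be heterokaryons that lose transformed nuclei or unintegrated DNA on nonselective medium. The pigmented sectors and intermediate growth fit this explanation and suggest that the construct works.

The quickest test is to sample pigmented sectors, pale sectors and about 20 unrescued colonies, replate them on antibiotic, and run PCR for a region inside the deleted sequence, with wild type and mutant as controls. Loss of resistance indicates unstable transformants or escapes, and growth on a no-DNA control plate would reveal weak selection. Resistance without the gene indicates failed cotransformation. Finding the gene only in pigmented sectors strongly supports rescue.

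Purify positives through two rounds of single-spore isolation under selection, or use hyphal tips if sporulation is poor. Then score at least three independent lines on drug-free medium beside wild type, the mutant and a marker-only transformant. For a new transformation, put the gene and marker on one plasmid, linearise it in the backbone, and ideally target the native locus or a neutral site. The marker must differ from the one used for the deletion.

If purified lines carry the gene but remain mutant, check that the whole cassette is intact and measure its transcript by RT-qPCR. Poor expression suggests a position effect or insufficient regulatory sequence, so try 2 to 3 kb upstream and 0.5 to 1 kb downstream.

If expression is normal without rescue, suspect a second mutation or an effect of the deletion on a neighbouring gene, neither of which junction PCR excludes. Compare independent deletion strains, or test cosegregation if crossing is possible. Restoring the native locus is the final check, since it should correct a local effect but leave an unlinked defect unchanged.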